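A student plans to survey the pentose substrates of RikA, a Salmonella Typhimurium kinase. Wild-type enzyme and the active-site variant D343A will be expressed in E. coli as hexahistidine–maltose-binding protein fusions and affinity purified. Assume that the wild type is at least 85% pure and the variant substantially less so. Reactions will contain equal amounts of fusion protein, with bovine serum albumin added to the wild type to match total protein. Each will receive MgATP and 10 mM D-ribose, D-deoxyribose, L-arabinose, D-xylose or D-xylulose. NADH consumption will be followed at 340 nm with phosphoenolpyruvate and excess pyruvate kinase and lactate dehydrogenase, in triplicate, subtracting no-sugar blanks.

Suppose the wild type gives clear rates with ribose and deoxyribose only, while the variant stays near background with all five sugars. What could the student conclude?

Let's follow the signal. Phosphorylating a sugar releases ADP, which yields pyruvate, whose reduction consumes one NADH. The sugar phosphate stays behind unmeasured, so we are really counting ADP. Our no-sugar blanks remove ordinary ATPase and NADH oxidase activity.

A host sugar kinase carried through purification would survive that subtraction. But the variant comes from the same host by the same route, and at equal fusion protein it brings more contaminants. Its near-background rates make that explanation unlikely.

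Could albumin, present only with the wild type, create the difference? It can reduce enzyme loss to surfaces and modestly raise rates, but it has no kinase activity, and any sugar-independent effect appears in the blank. To mislead us, it would have to make the difference between clear activity and almost none, although the variant has just as much total protein protecting it. That is implausible, as is a pentose kinase contaminating purified albumin.

Could ribose in the deoxyribose supply the signal? An absorbance fall of 0.3 over one centimetre needs roughly 50 µM substrate, or 0.5% contamination. That is unlikely with good reagent, and smaller traces would give only a brief burst.

The student can reasonably conclude that RikA phosphorylates D-ribose and D-deoxyribose, and that Asp343 is important for activity, consistent with a catalytic role. L-arabinose, D-xylose and D-xylulose are not detectably used under these conditions. Because 10 mM may be saturating, we would need concentration series to say which of the two substrates RikA prefers.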